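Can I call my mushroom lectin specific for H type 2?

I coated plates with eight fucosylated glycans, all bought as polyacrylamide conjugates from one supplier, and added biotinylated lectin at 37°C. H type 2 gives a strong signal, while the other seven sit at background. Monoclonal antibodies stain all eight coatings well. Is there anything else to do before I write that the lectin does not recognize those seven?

Best answer: Those seven are still unresolved. Spacer, density and adsorption vary between conjugates, so a real ligand can look blank on one carrier. Your antibodies show that the sugar is there, but your lectin may need it displayed differently.

Coat each glycan as both polyacrylamide and human serum albumin conjugates, subtracting the matching glycan-free carrier. Titrate at 4°C and 37°C, then check the pattern on phenotyped saliva. Specific, reproducible binding on either carrier counts. Write "no detectable binding" only where both fail at both temperatures, controls work and the saliva results do not disagree.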